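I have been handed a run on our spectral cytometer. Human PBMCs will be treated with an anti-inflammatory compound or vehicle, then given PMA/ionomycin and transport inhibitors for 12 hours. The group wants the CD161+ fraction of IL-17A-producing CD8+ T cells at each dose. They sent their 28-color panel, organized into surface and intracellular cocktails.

First I must put CD161 in the intracellular cocktail. PMA/ionomycin apparently pulls it into the cell, and spectral detection cannot rescue protein the antibody never reaches, so surface staining would undercount. I'll use DX12, which binds after Foxp3 buffer fixation and permeabilization, adding it with anti-IL-17A after Fc blocking for 30 minutes at 4°C. I'll divide CD161+ CD8+ producers by all CD8+ producers and call the readout surface plus intracellular CD161. How much signal returns is uncertain, so I'll pilot both orders with and without stimulation.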